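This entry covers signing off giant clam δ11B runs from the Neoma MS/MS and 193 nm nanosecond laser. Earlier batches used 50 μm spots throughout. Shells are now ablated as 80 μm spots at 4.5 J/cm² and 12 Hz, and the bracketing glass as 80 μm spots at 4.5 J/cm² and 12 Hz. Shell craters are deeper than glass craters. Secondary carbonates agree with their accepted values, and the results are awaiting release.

Adjusting these values downward for the wider spots would put an error into sound data.

1. Compare the logged diameters, because this instrument reads carbonate δ11B high when the sample beam is wider than the glass beam. Both are 80 μm here, so that cause is absent.
2. Accept the deeper shell craters, because equal diameters work well even when ablated masses differ.
3. Normalise to the bracketing glass as usual and release the values with their uncertainties, since the secondary carbonates already confirm accuracy.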